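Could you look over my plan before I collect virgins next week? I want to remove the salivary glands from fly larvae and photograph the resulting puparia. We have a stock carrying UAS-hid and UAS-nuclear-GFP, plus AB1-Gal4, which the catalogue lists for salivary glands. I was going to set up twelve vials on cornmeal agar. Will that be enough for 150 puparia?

Change the driver before you count vials. Expect no surviving larvae from AB1 with hid, and the same from C147, T155 or 34B. They probably also express somewhere indispensable, since larvae can pupariate without glands.

Order an hsp70-Gal4 line and check that it derives from GawB. A third-chromosome insertion works. You will never heat-shock it, because it already expresses in the glands throughout larval life.

When it arrives, cross it to nuclear GFP alone and make sure only the glands light up in each instar. Then cross it to your hid stock, keeping the reporter cross as a control. The hid larvae should have no detectable glands.

Rear everything at 25°C and keep even brief handling below 30°C, or you risk inducing hid throughout the animal. Give them freshly mixed yeast paste, about half dry yeast and half water, and don't let it dry, as they may struggle to lubricate food.

I can't give you an established yield. Count hatchlings and puparia in a pilot, then divide 150 by the lower confidence limit of the fraction pupariating. Collect at least that many hatchlings.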